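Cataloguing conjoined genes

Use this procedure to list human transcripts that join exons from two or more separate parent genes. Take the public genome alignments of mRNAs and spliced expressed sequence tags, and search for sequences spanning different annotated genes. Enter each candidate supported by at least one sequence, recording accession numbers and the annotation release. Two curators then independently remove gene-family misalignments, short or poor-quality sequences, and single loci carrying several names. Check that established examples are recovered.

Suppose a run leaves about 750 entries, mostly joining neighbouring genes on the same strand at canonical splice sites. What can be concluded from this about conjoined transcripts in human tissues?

I start from what transcript alignment was built for: ordinary genes, where each cDNA represents one RNA and has one best place in the genome. Here I am selecting rare exceptions from millions of sequences, so even infrequent failures of those assumptions could accumulate. With only one sequence required, could most entries be artefacts?

For that to be true, the artefacts would have to resemble the entries. Accidental ligation during library construction joins largely unrelated cDNAs, usually from distant loci and at arbitrary positions. Reverse transcriptase template switching favours short repeats and has little reason to land precisely on splice sites. Genomic contamination would not have its introns removed. None of these readily produces hundreds of same-strand neighbours joined at canonical sites, whereas transcription past a gene's end followed by normal splicing does exactly that. Misalignment between tandem paralogues could imitate the pattern, as could one gene with two names, but the curators remove those cases. I would expect some false entries to survive, especially among the atypical minority, but not to dominate.

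I also wonder how well the libraries represent normal tissue. Many come from tumours or cell lines, and their coverage is uneven. That limits claims about where and how abundantly a particular transcript occurs, but readthrough needs no genomic rearrangement, so I see no reason to dismiss the class as a tumour peculiarity.

I would conclude that conjoined transcripts arise from hundreds of human loci, most probably by readthrough and splicing, and that most entries are real RNAs that junction-spanning RT-PCR and sequencing would confirm in suitable tissue. The figure of 750 is a candidate count for that annotation release, with some errors and probably many omissions. Recovering known examples supports the search's sensitivity, but the catalogue does not establish abundance, translation or function.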